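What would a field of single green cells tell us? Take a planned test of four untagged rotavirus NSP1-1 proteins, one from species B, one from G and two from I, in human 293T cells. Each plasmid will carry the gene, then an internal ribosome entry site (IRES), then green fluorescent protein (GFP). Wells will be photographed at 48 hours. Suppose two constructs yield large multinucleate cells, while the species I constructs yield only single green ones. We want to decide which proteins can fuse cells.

Each photograph is the end of two chains of events. Both begin with plasmid uptake and transcription, but the IRES then lets GFP be translated separately from NSP1-1.

1. Green requires only the GFP chain. It establishes uptake and transcription without measuring NSP1-1.

2. A visible syncytium, or fused multinucleate cell, requires enough working NSP1-1, cells able to fuse, and survival of the syncytium until scoring. Clear syncytia above background satisfy all three, so accept the two positives.

3. A blank means that some requirement failed, without saying which. In 293T cells, two species I NSP1-1 proteins fuse weakly alone at 18 hours, but give no detectable fusion from IRES-GFP at about 48 hours, despite green cells. Lower upstream expression is one guess, and loss of small syncytia over time is another.

4. Since format and time both differ, each must be varied with the other held fixed. Compare the IRES construct with the untagged gene alone in the same backbone, scoring separate wells at 18 and 48 hours. This gives four conditions per protein.

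5. Everything else must match. Use about 2 × 10^5 cells per well in 24-well plates, 0.1 µg DNA and LyoVec, and stain nuclei and F-actin. Leave tags off, since a C-terminal FLAG makes those two proteins undetectable or mislocalized in 293T cells.

6. Empty vector supplies the background, a GFP plasmid checks delivery, and a known fusion protein shows that fusion is detectable. If the last fails, repair the assay or change line before calling negatives.

The decisions follow. Fusion in just one format at matched times means an active protein, so use that format. Fusion that follows time sets the scoring time. Fusion in all four conditions lets you keep the reporter. With no fusion and working controls, move to monkey Cos7 cells and check protein expression.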